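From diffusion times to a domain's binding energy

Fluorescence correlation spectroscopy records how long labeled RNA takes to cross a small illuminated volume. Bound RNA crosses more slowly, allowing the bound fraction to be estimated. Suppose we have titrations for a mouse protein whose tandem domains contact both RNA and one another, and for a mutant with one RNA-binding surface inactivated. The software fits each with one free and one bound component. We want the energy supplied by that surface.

For P + RNA ⇌ P·RNA with trace RNA, the bound fraction is f = [P]/(Kd + [P]). The midpoint equals Kd, and the standard binding energy is RT ln(Kd/1 M). Subtraction gives

ΔΔG = RT ln[Kd(mutant)/Kd(wild type)].

Now let n proteins assemble on each RNA. In the fully cooperative limit, f = [P]^n/(K + [P]^n), and the midpoint is K^(1/n). The overall constant K includes protein contacts as well as RNA contacts. If mutation changes n, the assembly terms do not cancel.

This matters because disabling a domain in a self-associating protein can give weaker binding together with a larger complex, apparently through multimerization. For compact particles, diffusion time scales as the cube root of mass, so doubling mass adds only about a quarter. Several assemblies can therefore pass for one bound component. We must establish n separately.

1. Titrate the variants together from subnanomolar to micromolar protein, using low and high wild-type concentrations as references. Let the bound diffusion time vary, and suspect multimers if the mutant's is longer.

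2. Because shape also affects diffusion, the essential test is whether size changes with concentration. Perform gel filtration at three or more protein concentrations across each transition, immunoblotting the fractions. A fixed peak suggests fixed n, while rising mass suggests multimerization.

3. Run free RNA, which can elute above its true mass, and free protein, which reveals RNA-independent assembly. Since n remains approximate, resolve doubts by light scattering.

4. Add increasing unlabeled RNA to preformed complexes. A faster complex, best resolved on a native gel, suggests protein redistribution. Direct probe release cannot distinguish 1:1 binding from a stable oligomer.

5. Attribute ΔΔG to the domain only when n matches. Otherwise, list apparent Kd values with sizes, since avidity and sequestration could bias them in opposite directions. Cross-check using verified monomeric domains or deletions.

The algebra cannot predict which mutants multimerize, and the evidence comes from recombinant proteins in vitro. Check each protein, preparation and buffer.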